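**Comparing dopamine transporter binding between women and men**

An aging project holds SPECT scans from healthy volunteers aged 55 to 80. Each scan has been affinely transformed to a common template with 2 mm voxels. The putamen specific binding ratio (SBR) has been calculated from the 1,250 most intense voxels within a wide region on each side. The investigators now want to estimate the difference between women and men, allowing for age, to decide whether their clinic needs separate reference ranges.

The ratios must be recalculated before the groups are compared, because women have smaller heads on average and this measurement favors small heads. Striatal volume follows approximately the 0.4 power of intracranial volume, but an affine transform enlarges all structures equally. A small head thus acquires a disproportionately large striatum, of which 1,250 voxels represent only the most active part. This alone can create an apparent sex difference.

For every volunteer, obtain DET, the absolute determinant of the native-to-template affine in millimeter coordinates. Smaller heads must yield larger values. Registered striatal volume is proportional to DET^0.6, so select **N = round(1250 × DET^0.6)** voxels per side from regions comfortably larger than N. SBR is their mean divided by reference uptake, minus one. Fit the age and sex model, and build any reference ranges, from these new ratios.

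The exponent derives from whole-striatum MRI and may undercorrect the putamen. Examine the remaining slope of SBR on DET within each sex before attributing a surviving difference to biology.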